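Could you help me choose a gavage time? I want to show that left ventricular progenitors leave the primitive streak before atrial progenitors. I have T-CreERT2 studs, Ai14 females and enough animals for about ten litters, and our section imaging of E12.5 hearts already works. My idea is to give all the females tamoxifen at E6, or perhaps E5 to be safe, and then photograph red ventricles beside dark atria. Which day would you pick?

Spread your litters over progressively later doses, and see which chamber loses label first, because its progenitors left first. Counting from a two-hour mating, try E6 plus 8 hours, E7 plus 7 hours and E7 plus 11 hours. Compare the labelled fraction of myocardium between chambers within each heart.

An E6 dose stays active for at least a day and reaches the atrial progenitors too. Expect them to label about three times more completely, probably because T is stronger by then. An E5 dose gives sparse label and is not known to spare atria.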